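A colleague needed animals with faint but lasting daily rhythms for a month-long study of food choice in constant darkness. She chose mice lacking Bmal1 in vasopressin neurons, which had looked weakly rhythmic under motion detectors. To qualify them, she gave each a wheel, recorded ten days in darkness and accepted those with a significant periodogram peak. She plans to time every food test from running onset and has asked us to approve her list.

The list is premature. These mice usually keep a weak home-cage rhythm, but most lose their running rhythm after roughly 10–20 days in darkness. Her screen ended just as that loss would begin, so she may have no onsets to use when the later tests fall due. A wheel cannot be counted on to sharpen a weak clock.

She should first record a pilot for four weeks, then run separate chi-square periodograms on each mouse's first and last ten days. The late window decides whether the plan is workable, because a whole record can pass on its early cycles alone. She should date any loss on actograms, report the fraction rhythmic per window, and confirm that controls pass both windows and mutants still run enough to score.

Findings differ between laboratories, and wheels have not been shown to cause the loss. She can check her own colony by logging motion alongside running and in littermates without wheels. The food tests should be timed from whichever readout, if any, still gives a dependable phase in week four.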